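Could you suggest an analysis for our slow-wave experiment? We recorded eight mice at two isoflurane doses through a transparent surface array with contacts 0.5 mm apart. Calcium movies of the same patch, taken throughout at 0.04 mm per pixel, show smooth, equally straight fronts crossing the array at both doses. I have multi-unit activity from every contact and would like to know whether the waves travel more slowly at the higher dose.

You can use the standard arrival-time analysis on your array.

A comparison like this becomes risky when fronts bend or fragment between contacts, especially in just one condition. The grid then averages arrival-time gradients that point different ways, making waves look straighter and faster, sometimes enough to reverse a ranking. That would call for progressively downsampling finer recordings. Your movies, however, already show equally straight fronts at both doses, at about a twelfth of the contact spacing. That evidence is independent of the array, and it shows no conflicting directions to cancel.

1. Select stretches of stable anesthesia at each dose.
2. Detect upward transitions by thresholding log multi-unit activity, using each channel's amplitude distribution.
3. Cluster the transitions in space and time into waves.
4. From each wave's arrival times T, calculate v = 1/√((∂T/∂x)² + (∂T/∂y)²).
5. Take a median for each mouse and dose, and report the paired difference with its confidence interval.

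If speeds are reliably lower at the higher dose, read that as slower propagation.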